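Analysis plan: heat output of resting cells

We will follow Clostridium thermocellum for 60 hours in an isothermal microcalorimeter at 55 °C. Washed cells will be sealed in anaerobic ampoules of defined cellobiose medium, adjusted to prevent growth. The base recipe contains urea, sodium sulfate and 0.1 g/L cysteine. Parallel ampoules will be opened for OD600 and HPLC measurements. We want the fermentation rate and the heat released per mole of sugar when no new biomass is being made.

Growth will be arrested by sulfur limitation: urea stays, sodium sulfate is omitted, and cysteine drops to 0.01 g/L. Withholding nitrogen would stall fermentation after about a day with half the cellobiose unused, possibly because glycolytic enzymes need ammonium.

Heat integration will begin when OD levels off, after roughly one doubling. We will divide heat by fermented cellobiose, defined as moles consumed minus half the moles of glucose released, and use that same quantity for rates. Each sampling interval will be reported separately, since activity declines quickly at 55 °C.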